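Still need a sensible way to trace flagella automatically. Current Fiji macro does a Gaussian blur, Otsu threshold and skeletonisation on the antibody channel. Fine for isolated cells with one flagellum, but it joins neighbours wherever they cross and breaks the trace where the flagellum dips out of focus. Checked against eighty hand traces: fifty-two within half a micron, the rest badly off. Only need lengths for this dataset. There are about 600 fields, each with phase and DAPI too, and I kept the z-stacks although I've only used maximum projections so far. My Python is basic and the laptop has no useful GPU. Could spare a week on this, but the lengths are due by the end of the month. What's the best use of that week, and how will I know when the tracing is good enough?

I'd spend the week making the macro semi-automatic, with a quick human check of every trace. It already gets about two thirds right, and correcting the rest is a safer route to the deadline than training a network.

- On day one, I'd sort the 28 failures by cause and decide how many lengths are needed. Around 100 to 200 per condition per replicate is usually plenty, so a random subset of fields may do.
- Day two goes on the gaps. I'd subtract background, run Tubeness with sigma around 0.15 to 0.2 microns, and replace Otsu with hysteresis thresholding, which keeps faint stretches connected to bright ones. If gaps persist, the stacks will show whether the flagellum left the imaged volume and is unmeasurable.
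- Day three is for triage. Analyze Skeleton can identify traces with junctions or more than two ends, and I'd also flag any touching the border or lacking a kinetoplast near one end. The macro should show each trace over phase and DAPI for accepting, redrawing or rejecting, saving ROIs as it goes.
- Days four and five are for validation and measuring, using the segmented line tool for corrections, or SNT on the stack for awkward crossings. At 20 seconds each, 500 corrections take under three hours.

The original eighty are now tuning data, so validation needs about fifty fresh hand traces, including crowded cells, traced twice to establish my own repeatability. For differences of a couple of microns, I'd accept 95% within half a micron and a mean bias below 0.2 microns, with no trend against length or condition. Both sets must be measured in 2D to be comparable.

Simply discarding flagged traces would bias the result, because long flagella cross more often and dividing cells have two. If the macro isn't saving time by the end of day three, I'll hand trace a random subset with the filenames blinded.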